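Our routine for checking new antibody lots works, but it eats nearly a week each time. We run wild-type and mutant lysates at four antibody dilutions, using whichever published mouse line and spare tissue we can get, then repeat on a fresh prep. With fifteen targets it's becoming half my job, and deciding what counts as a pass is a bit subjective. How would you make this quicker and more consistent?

I'd validate each target once, then check new lots with one blot against banked controls.

1. Choose a confirmed null, ideally a validated deletion, in a fixed tissue or cell line. Splice-site mutants that are blank in one cell type may still make protein in another and fail a good lot, so check them once in your chosen material beside a deletion. Freeze single-use aliquots with matched wild type at minus 80°C.

2. Compare old and new lots at the established dilution on twin strips, each carrying null lysate and full, half and quarter wild-type loads.

3. Set pass criteria beforehand. Start with correct size, signal within 30% of the old lot after total protein normalisation, null signal below 5% of wild type, and no new bands nearby, all at the same unsaturated exposure.

4. Titrate and repeat only failures or borderline results.

Batched, this takes two days. Reserving larger lots also means testing less often.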